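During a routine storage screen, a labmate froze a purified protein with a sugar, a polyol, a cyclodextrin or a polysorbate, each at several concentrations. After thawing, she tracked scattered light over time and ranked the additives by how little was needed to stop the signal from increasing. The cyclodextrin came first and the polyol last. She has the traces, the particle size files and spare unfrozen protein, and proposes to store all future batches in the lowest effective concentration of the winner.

These traces arise in two stages. Protein aggregates unobserved during freezing and thawing, and the instrument then mostly follows the growth of the largest particles. An additive that blocks only that growth gives a flat trace even with nearly everything precipitated. Her ranking therefore does not establish even partial rescue, and I recommended the following work.

1. Freeze a wider series, beginning well below 1 mM. Take the sugar, polyol and cyclodextrin to tens or hundreds of millimolar, far past where the traces flatten. Keep the polysorbate around 0.2–0.8 mM.

2. Centrifuge the thawed samples and calculate the precipitated fraction, 1 − A/A₀, where A is the protein absorbance of the supernatant and A₀ is that of never-frozen protein. Use the same spin throughout, since a benchtop centrifuge may remove less than an ultracentrifuge. This measurement decides the matter: choose an additive and dose that bring the loss to zero. The polyol could turn out best. Submillimolar additives do help some proteins, but full protection can also take tens of times the dose that flattens a trace.

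3. Keep the kinetics as a screen for aggregate growth. Fit initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], with v₀ the additive-free rate, L the dose and h the steepness. L₅₀ is the dose that halves the rate and should not be reported as protective.

4. Examine hydrodynamic radii from the earliest reading. A stationary population near a micron means that aggregates had already formed. Avoid relying on number-weighted plots, which favour small particles even in badly precipitated samples.

5. Examine the soluble protein by sedimentation velocity, calorimetry or circular dichroism. Small associates may have replaced the native oligomer, and a missing melting transition signals loss of folded protein.

The evidence on doses comes from few proteins, so she should repeat this for each new protein or stress. Activity needs its own assay.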